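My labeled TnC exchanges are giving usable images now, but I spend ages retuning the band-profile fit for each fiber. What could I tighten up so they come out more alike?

My best bet is sarcomere length. TnC lies along the thin filaments, so small length changes alter the central gap, and neighboring bands merge as the tips approach. Before both exchange and imaging, set every fiber to the same measured length in relaxing solution, around 2.8 to 3.0 µm for rabbit or rodent skeletal muscle. To check, sort your existing fit settings by sarcomere length and look for a trend.

If you exchange in rigor, TnC can label the I-band more strongly, probably because the overlap lattice is harder to enter. This may not hold in every preparation, so compare I-band and overlap brightness, and fit separate amplitudes if they differ.

If profiles differ at matched lengths, suspect the other exchange conditions. Keep fiber diameter, protein batch, concentration, time, temperature and washes constant. A bright rim with a dim core calls for longer incubation or thinner preparations, while diffuse background calls for more washing.

Next, standardize the imaging. Use the same depth and pixel size (about 70 to 100 nm), avoid saturation, and take narrow profiles perpendicular to the stripes, since skew broadens bands. Subtract background, normalize to mean intensity, and average five to ten sarcomeres aligned on their Z-lines.

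You can also remove most retuning by having the script take spacing from the Fourier peak and starting amplitudes from the profile. Fix the blur width from bead images and use one set of bounds and rejection criteria throughout. Try that on ten existing fibers first. If fits still wander, measure band widths and regional intensity ratios directly.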